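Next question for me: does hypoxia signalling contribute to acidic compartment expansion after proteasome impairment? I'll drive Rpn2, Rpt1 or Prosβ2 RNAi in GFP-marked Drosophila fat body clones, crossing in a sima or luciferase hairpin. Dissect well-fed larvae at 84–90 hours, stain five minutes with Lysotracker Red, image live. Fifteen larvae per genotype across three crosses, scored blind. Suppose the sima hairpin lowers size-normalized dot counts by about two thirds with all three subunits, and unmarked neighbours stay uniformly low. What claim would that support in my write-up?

I start with the hairpin, which should deplete Sima, the fly HIF-alpha, but could also silence another transcript. Using three proteasome subunits doesn't exclude that, since all share one sima hairpin. Still, an accidental target would have to account for much of a two-thirds reduction, whereas Sima is normally destroyed by the proteasome and should accumulate here. I find the intended target much likelier, and an independent hairpin would confirm it. The luciferase hairpin already controls for diluting Gal4 or the silencing machinery.

Next I follow the dye into acidic compartments, including lysosomes and autolysosomes. Uniformly low neighbours argue against starvation or developmental autophagy driving the counts. Finally, dots are divided by cell size, so restored growth could lower the ratio, but area would have to triple to explain it all. That seems unlikely, and my raw counts and areas would show it.

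I would write that Sima/HIF-alpha signalling contributes substantially to the cell-autonomous expansion of Lysotracker-positive compartments after proteasome impairment in fed larval fat body, with knockdown reducing size-normalized counts by about two thirds across three subunits. I would keep the claim to that, since neither oxygen levels nor autophagic flux were measured.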